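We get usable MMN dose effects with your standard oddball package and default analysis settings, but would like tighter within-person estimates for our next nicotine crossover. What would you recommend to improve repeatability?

I'd start by collecting more clean deviants, since they usually limit MMN precision. Aim for 250 to 300 per deviant type per session, remembering that doubling trials cuts averaging noise by about 30%. With 15% deviants and 500 ms between onsets, 20 minutes delivers 360 before rejection. Duration deviants are often the most repeatable, but keep the type that gave your dose effect.

Measure mean amplitude over a small cluster around Fz and FCz in a fixed 40 to 50 ms window chosen from your earlier data, because peaks are noisier. Compare your current settings with a filter of about 0.5 to 30 Hz, ICA blink correction and an averaged mastoid reference.

Then standardise the nicotine state. Test at the same time of day and interval after dosing, typically about 30 minutes for gum or several hours for a patch. Counterbalance order, keep caffeine and sleep consistent, and verify overnight abstinence in smokers with exhaled CO. A silent subtitled film helps keep alertness steady.

Before lengthening sessions, compare odd and even trials in your existing recordings. If they disagree substantially, more trials will pay off. If they agree well, spend the time on a predose baseline at each visit to use as a covariate. If you need each individual's nicotine response, repeat both placebo and active sessions to separate it from daily variation.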